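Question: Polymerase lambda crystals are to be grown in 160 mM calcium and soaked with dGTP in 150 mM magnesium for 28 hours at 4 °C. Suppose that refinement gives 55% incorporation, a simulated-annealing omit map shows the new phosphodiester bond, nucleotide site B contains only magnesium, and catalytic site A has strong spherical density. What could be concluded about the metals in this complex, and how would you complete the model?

Model answer: A partly occupied product invites suspicion of model bias, but the omit map supports the new bond.

The harder issue is that the sample has been moved between competing ligands, and replacement is established at only one of two sites. Separate sites need not lose their first ligand together. Nor does chemistry settle the matter, because a product persists after the conditions that made it have passed, whereas occupancy describes only the moment of observation.

We can thus conclude that catalysis occurred and that B exchanged. The density at A could belong to magnesium from the soak, calcium from growth, or both. Calling this a two-magnesium complex risks greatly overstating the magnesium present.

In fact, lambda can retain about 70-80% calcium at A under such conditions, despite both signs of apparent exchange. This is an approximate figure for one crystal form. B perhaps exchanges its metal along with the nucleotide, but the cause of the difference is unknown.

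I would first build A with 0.7 calcium and 0.3 magnesium, and refine these independently of B and product, keeping their sum at or below one and their B-factors near those of the ligands. I would then refine calcium alone to occupancy p. Since the ions carry 18 and 10 electrons, a full site has a calcium fraction of roughly (18p − 10)/8. A value of p around 0.9, lengthened bonds and an anomalous peak would together justify reporting A as mostly calcium.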